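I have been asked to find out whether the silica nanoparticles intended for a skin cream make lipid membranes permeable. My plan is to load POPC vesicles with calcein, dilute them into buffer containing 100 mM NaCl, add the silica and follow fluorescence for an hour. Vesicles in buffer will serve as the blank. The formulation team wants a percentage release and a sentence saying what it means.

I should run this both with and without NaCl. Citrate-stabilised 10 nm gold and NaCl together make fluid phosphocholine vesicles leak rapidly, although either alone releases almost nothing. Whether silica behaves that way is an open question, so I cannot take a flat buffer blank as proof that it acts alone.

I will load one batch with 50 mM calcein in 3 mM citrate, pH 6.5, and gel-filter it into 500 mM sucrose with 3 mM citrate. Then I will match both assay media to the measured internal osmolarity, so that an osmotic difference cannot pass for an ionic one.

That gives me four conditions in triplicate at 250 μM lipid: saline and sucrose, each with and without silica. I will read at 494 nm excitation and 514 nm emission, add 10% (v/v) Triton X-100 and take the maximum 30 minutes later. Each silica signal gets its own medium's blank subtracted before I normalise to that maximum.

Release only in saline means salt dependence, while release in both means added salt is unnecessary. I will send the team two percentages, each labelled with its medium.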